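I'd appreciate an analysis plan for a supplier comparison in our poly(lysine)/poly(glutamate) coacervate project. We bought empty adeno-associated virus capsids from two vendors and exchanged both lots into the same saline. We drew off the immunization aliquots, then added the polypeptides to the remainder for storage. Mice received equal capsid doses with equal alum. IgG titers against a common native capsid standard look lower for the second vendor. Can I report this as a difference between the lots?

Yes, provided the usual statistical comparison supports it. Coacervate storage would matter if you had injected recovered capsids with alum. I would then anticipate reduced IgG, possibly from residual polypeptides shielding epitopes or taking up alum surface. Your immunization aliquots were removed before any polypeptide was added, so that cannot explain these titers.

Go ahead with the standard analysis. Derive one titer per mouse from its serum dilution series, using the same cutoff throughout, and check that the plate controls agree. Take natural logarithms and subtract the first lot's mean from the second's. Calculate a Welch 95% confidence interval for that difference, then exponentiate the estimate and both limits. This gives the ratio of geometric mean titers and its interval.

If the whole interval lies below one, report that the second lot raised less IgG under these conditions. If it includes one, report the difference as unresolved. Limit the conclusion to these lots, since one purchase cannot characterize a vendor. You need no polymer cleanup or additional immunization groups.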